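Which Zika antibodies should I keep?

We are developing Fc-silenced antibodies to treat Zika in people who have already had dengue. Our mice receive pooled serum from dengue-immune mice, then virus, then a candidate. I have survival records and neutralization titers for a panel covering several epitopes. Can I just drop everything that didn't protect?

Best answer: Your serum came from mice, whose antibody repertoire differs from your patients'. Candidates that lose against it may protect against human serum. Retest in mice with sera from at least two dengue-immune people, separately, before dropping anything.

Also test each serum at its peak enhancing dilution on K562 cells, dividing percent infected with candidate by percent infected without. Across epitopes, low ratios appear to indicate protection better than neutralization or avidity does. The evidence is thin and comes from dengue, so check your ratios against Zika survival.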